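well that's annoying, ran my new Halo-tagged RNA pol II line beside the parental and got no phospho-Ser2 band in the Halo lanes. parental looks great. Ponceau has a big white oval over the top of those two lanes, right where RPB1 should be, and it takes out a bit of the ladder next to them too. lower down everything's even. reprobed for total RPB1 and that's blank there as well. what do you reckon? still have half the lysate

That's almost certainly an air bubble in the transfer. The oval wipes out Ponceau and ladder too, so this blot says nothing about your Halo line yet.

1. Rerun both lysates, saving some if you can, on a 6% or 3 to 8% Tris-acetate gel.
2. Wet the membrane fully (methanol first for PVDF), assemble under buffer and roll out each layer. Replace flattened sponges.
3. Use the same transfer settings, since the parental worked, and check Ponceau before blocking.
4. Probe for phospho-Ser2, then total RPB1, and compare the ratios. Halo adds about 33 kDa, so expect a slightly higher band.

If the blank returns in the same place, try another cassette and fresh pads. Don't bother reprobing the old membrane, as the protein never reached that patch.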